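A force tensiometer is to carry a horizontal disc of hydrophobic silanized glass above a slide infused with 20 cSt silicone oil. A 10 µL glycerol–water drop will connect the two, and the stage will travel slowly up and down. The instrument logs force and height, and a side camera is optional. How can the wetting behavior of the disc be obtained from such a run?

Start with what the balance senses. The capillary pull on the disc is

F = 2πrγ sin θ − πr²Δp,

where r is the contact radius, θ the angle through the liquid, γ the surface tension and Δp the pressure inside minus that outside. One force reading cannot fix both r and θ, so it is tempting to supply the disc's dry angles.

That fails because oil climbs the bridge. The disc's angle then sweeps a wider range than between oil-free plates, without advancing or receding plateaus. Its edge barely moves, while the infused end does most of the sliding at a nearly constant angle. Treating the disc as lubricated also understates the range. The widening produces no large force swings, so the balance gives little warning.

The missing quantities must therefore come from images. These capture the unequal motion, though whether they predict better than dry angles is untested. Fit the camera, synchronize it with the stage, and extract angle and radius at each end throughout the oil-exposed cycle. Report those four curves against gap beside the force.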